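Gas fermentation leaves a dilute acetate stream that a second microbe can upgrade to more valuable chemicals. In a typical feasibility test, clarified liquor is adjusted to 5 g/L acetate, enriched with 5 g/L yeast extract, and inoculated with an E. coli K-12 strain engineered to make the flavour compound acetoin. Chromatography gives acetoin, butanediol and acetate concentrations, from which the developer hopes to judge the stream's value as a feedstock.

Cells given this much yeast extract can make almost the same amount of product whether acetate is present or absent. Subtracting a matched acetate-free culture uncovers this but leaves conversion just as poor. Therefore, omit the extract and supplement the liquor with buffered minerals, trace metals, vitamins and a single 0.9 g/L addition of aspartate. Try an ldhA adhE double mutant, even for aerobic work. Keep the control, and divide the difference in combined products by acetate used. The approach is unproven for K-12 and crude liquors, so test several aspartate doses, including none.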